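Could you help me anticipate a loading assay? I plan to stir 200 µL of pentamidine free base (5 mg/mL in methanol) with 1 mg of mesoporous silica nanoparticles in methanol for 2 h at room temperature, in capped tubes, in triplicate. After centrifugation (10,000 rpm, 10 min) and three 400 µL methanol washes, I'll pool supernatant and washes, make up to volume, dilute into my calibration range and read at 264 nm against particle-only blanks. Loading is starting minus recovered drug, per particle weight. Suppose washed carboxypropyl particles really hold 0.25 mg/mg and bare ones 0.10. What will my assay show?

I start with 1.00 mg of pentamidine per tube and follow it. Stirring splits it between particles and methanol, and I expect little degradation in two hours at room temperature. Drug trapped in the wet pellet or loosely adsorbed comes out in the washes, but since those are pooled, it is still counted. Making up to volume cancels evaporation.

Could some go missing and masquerade as loading? Drug left on tubes or tips would, but erasing the difference between the particles would take a selective loss of 150 µg. With a methanol-soluble drug and three rinses, I would expect roughly a few micrograms. Unpelleted particles would bias the other way by carrying bound drug into the pool, but even 5% escaping would lower 0.25 by only about 0.01, and the blanks largely cover their scattering.

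At the cuvette, amidine protonation can shift the spectrum, but the acid groups stay with the pellet, and standards diluted in the same solvent should behave like the samples.

I therefore expect to recover about 0.75 mg from the carboxypropyl tubes and 0.90 mg from the bare ones, giving loadings near 0.25 and 0.10 mg/mg. A 2% recovery error shifts either by roughly 0.02, so the bare value will be proportionally less precise, but the difference should be clear.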